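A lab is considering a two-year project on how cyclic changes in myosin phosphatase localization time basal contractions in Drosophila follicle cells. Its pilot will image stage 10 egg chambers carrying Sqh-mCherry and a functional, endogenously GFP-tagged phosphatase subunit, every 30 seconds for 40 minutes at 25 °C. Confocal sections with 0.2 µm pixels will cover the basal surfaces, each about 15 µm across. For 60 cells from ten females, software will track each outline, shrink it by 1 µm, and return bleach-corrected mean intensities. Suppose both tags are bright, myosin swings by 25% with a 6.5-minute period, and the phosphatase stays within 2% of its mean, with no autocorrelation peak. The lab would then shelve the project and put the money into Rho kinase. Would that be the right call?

Your flat trace could come from poor timing, since slow sampling misses cycles and fast sampling bleaches them away. But you have 13 frames per period over about six periods, with bright tags, so that seems fine. The myosin swing shows that the chambers are oscillating and that you are imaging the right plane. A functional endogenous tag makes an overexpression artifact unlikely, ordinary bleach correction should not remove a 6.5-minute rhythm, and 60 cells from ten females is ample.

That leaves the area you average over. A tiny region is noisy but registers protein moving in and out. A large one is quiet, but movement within it cancels. Shrinking a 15 µm outline by 1 µm leaves a region about 13 µm across, so you are reducing roughly three quarters of the basal surface to one number. That is well toward the large end for a question about localization. Phosphatase could gather on actomyosin fibers and disperse between them every cycle while that mean stayed within 2%. Trimming the edge does not help with such movement, because both locations remain inside the outline.

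Doesn't myosin show that the measurement works? It shows that you can detect a net gain and loss of signal in the basal section. It does not validate detection of rearrangement within that section, and the phosphatase need not behave as myosin does. Your result would argue against large cycles of bulk basal recruitment, while leaving local redistribution untested. It would also provide no positive evidence for Rho kinase.

I am fairly confident that shelving on this result would be premature, although the phosphatase may still prove static. Your 0.2 µm pixels should already hold the missing information, so reanalyze the existing movies for phosphatase enrichment on fibers relative to the spaces between them, aligned to each cell's myosin cycle, before moving the money.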